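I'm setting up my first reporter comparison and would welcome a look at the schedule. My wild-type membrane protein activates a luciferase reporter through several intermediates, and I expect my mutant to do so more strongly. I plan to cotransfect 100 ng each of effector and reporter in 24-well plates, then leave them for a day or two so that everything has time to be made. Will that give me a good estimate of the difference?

Reporter responses to overexpressed proteins can level off within a day, so a variant with a third of the activity may end up looking just as strong. That holds even for membrane proteins acting through intermediates. Keep your amounts, but harvest roughly 9 hours after adding the mix. Express each signal relative to a neutral control harvested alongside, and take the mutant to wild-type ratio. That timing is only lightly tested, so confirm that both signals exceed control and are still increasing. For next-day harvests, use twofold effector doses starting near 6 ng.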